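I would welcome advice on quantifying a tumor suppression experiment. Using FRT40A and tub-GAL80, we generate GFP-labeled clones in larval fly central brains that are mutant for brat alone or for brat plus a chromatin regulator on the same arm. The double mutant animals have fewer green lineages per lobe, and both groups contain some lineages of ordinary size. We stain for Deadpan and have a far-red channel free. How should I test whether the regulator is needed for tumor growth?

What catches my eye is the pairing of brat with a chromatin mutation, because both can change how many green lineages are false. Central brain neuroblasts sometimes silence tub-GAL80 heritably without recombining, which labels heterozygous cells. Tumors caused by brat can raise this background, while some chromatin mutations lower it even as heterozygotes. Your groups could therefore differ in clone number and average size without any suppression. The mechanism is unknown, so you must measure what your allele does.

First, and above all, spend that free channel on genotype. Put a GAL4-independent marker distal to FRT40A on the GAL80 arm and stain for it. True clones lose it, whereas false ones keep it. Another UAS reporter would label both.

Second, check that the stocks supply only one GAL4. You can reduce background with an extra GAL80 distal to the FRT on that same arm, but you will still need the marker.

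Third, count neuroblast clones in unshocked siblings from each cross, averaging over all lobes, even empty ones. Ideally include heat-shocked animals without FLP, to separate silencing from leaky recombination. Keep insertion, age, food, temperature and genetic background matched.

Fourth, have someone call marker status from coded crops that conceal clone size and Deadpan. Then compare Deadpan-positive cells per verified clone, retaining ordinary-sized mutants, and report the failures for each cross.

For your existing images, the false fraction f is roughly unshocked clones per lobe divided by induced clones per lobe. The adjusted mean is (observed − f × wild-type control)/(1 − f). Bootstrap over brains and show it beside the raw mean, purely as a sensitivity analysis. It assumes normal heterozygotes and no change in background on induction, which is doubtful when induction creates tumors. Rest the suppression claim on the verified clones.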